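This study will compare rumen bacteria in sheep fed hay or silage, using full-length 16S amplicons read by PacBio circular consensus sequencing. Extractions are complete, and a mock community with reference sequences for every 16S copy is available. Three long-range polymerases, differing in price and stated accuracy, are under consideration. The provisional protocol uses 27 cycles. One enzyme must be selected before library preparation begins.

Selection will rest chiefly on measured chimera formation. Stated accuracy concerns misincorporation and does not indicate how often incomplete strands prime on another organism's gene. Consensus sequencing will read such hybrids faithfully, and although denoising removes most base errors, chimera filtering is incomplete.

1. Each enzyme will amplify the mock and representative rumen extracts at 21, 24 and 27 cycles.
2. Before chimera filtering, mock reads will be aligned to the references and all their possible two-parent hybrids. Reads at least three bases closer to a hybrid than to any reference will be scored as chimeric and reported as a percentage of all reads.
3. The other reads will supply raw and denoised base error rates.
4. Caller sensitivity will be the share of scored chimeras that our routine software detects.

We will adopt the least chimeric enzyme with acceptable denoised error and yield, at the lowest workable cycle number, and record its quality baseline. Rankings from short amplicons rest on limited evidence and will not be assumed to hold for full-length genes.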